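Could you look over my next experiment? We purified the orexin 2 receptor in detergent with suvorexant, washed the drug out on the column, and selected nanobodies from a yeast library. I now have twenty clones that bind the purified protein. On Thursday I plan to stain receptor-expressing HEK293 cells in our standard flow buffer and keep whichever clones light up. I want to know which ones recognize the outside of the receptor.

Some extracellular binders may stain cells only when a drug occupies the receptor, often the purification drug, despite your washout. Plain buffer would miss them. Test all twenty with vehicle, suvorexant itself, an agonist, and two dissimilar antagonists. Preincubate cells with 10 µM ligand for 30 minutes at 4°C, then add an equal volume of nanobody to reach 250 nM for one hour. Keep ligand saturating, typically at 5 µM, through washes, secondary staining, and acquisition. Compare against ligand-matched, receptor-negative cells. Leave clones that fail everywhere unassigned until you test permeabilized cells.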